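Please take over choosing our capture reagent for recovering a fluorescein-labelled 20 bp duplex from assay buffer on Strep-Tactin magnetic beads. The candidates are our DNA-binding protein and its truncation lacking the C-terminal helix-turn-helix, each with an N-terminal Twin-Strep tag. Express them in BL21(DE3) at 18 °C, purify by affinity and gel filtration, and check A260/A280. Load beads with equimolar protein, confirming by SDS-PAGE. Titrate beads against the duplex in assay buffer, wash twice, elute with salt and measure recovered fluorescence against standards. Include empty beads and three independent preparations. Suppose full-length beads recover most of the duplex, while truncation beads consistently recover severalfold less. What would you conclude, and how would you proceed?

A severalfold gap would fit the loss of a DNA-binding helix-turn-helix, but I want to see whether anything else could make the wrong reagent look better. Unequal bead loading is the obvious candidate, and equimolar input confirmed by SDS-PAGE makes it an unlikely explanation for a difference this large. Bacterial nucleic acid could occupy binding sites, but A260/A280 would flag substantial contamination, while gel filtration removes gross aggregates. Both proteins are tethered through the same N-terminal tag, at the opposite end of the sequence from the deletion.

Bead capture also requires a complex that survives washing. A 20 bp duplex offers little opportunity to bind several proteins at once, so the truncation might bind reasonably at equilibrium and then lose its DNA during the two washes. It might also fold less well. Either possibility would matter if I were reporting affinities or assigning DNA contacts to the missing domain. Here I am choosing a capture reagent, and the test uses the intended duplex, buffer and beads, so loss during washing is a real performance failure. The same holds if the truncation releases DNA poorly in salt.

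Could the fluorescence mislead me? Fluorescein responds to pH and can be quenched near protein, but the measurement follows elution, with both samples in the same solution and the protein expected to stay on the beads. A buffer effect should therefore act on both alike. Empty beads reveal any sticking of dye or DNA to the matrix, and recovering most of the input against standards leaves little room for the truncation to be secretly better.

I would conclude that the full-length protein is the better capture reagent under these conditions and proceed with it as planned, using a bead amount on the titration's recovery plateau. I am confident that the risk of a wrong choice is low, although the result does not establish why the truncation recovers less.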